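Separating plasma by size is meant to reveal which protein carries a drug. One fat-linked oligonucleotide travels at albumin's size, yet can stay there without albumin, possibly carried by a similarly sized protein. In general, a position fits several molecules, and the expected one gets the credit.

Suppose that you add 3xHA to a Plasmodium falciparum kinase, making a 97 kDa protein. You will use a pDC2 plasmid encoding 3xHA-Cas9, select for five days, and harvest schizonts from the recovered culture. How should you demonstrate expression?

A blot would also identify by size, so it could suggest expression where there is none.

| Role | Plasma | Parasites |
|---|---|---|
| Signal | Albumin-sized peak | HA band near 95 kDa |
| Assumed source | Albumin | Kinase |
| Possible rival | Another carrier | Presumed Cas9 fragment |

Unlike the plasma rival, this one arrives with the experiment, so untransfected parasites cannot expose it. Tagged Cas9 can persist after short selection, producing bands near 168 and 95 kDa.

Load schizonts of the parent, your line, and a control expressing the same Cas9 with no other HA protein. Confirm the control's 168 kDa band, and run far enough to resolve a few kilodaltons. Credit the kinase only with a band missing from both controls. If the bands merge, use a kinase-specific antibody or another tag.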